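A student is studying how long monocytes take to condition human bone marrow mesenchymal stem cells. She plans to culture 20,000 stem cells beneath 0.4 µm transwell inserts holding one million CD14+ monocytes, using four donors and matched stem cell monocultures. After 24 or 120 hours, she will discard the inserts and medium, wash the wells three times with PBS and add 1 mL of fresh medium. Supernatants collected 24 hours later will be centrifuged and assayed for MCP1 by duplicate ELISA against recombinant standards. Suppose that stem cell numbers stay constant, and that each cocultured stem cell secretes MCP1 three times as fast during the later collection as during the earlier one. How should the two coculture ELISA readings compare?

A 0.4 µm membrane passes soluble signals but holds back monocytes, so discarding the insert removes them. The ELISA then measures MCP1 accumulated in fresh medium over 24 hours. A million monocytes could make plenty of MCP1 beforehand, but it would have to survive the washes to matter. If each change leaves roughly 5% of the liquid, three washes and the fresh medium dilute it over 100,000-fold, leaving a negligible amount beside a day's new secretion.

Cell number, volume and collection time are the same at both points, so concentration follows secretion rate. With samples diluted into the standard range, the 120-hour coculture should read about three times as high as the 24-hour coculture.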